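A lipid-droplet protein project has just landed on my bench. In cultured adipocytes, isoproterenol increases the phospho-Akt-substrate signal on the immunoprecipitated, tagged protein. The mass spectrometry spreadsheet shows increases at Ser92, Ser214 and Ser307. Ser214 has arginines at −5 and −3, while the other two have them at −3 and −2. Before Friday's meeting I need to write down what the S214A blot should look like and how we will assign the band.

My prediction is that S214A will still show an induced band, possibly a fainter one. It is tempting to expect a blank lane because Ser214 is the only full Akt match. However, this antibody can bind PKA-type sites without the −5 arginine, and I have two of those responding to the same treatment. I will not put a percentage on the remainder, since motif fit cannot supply one.

1. I will check the coverage of the treated and untreated samples. Any basic site in an unobserved stretch stays on my reserve list.
2. I will order all three singles, the three doubles and the triple now, since erasing the induction will probably take a combination.
3. Each construct goes beside wild type, with and without isoproterenol. After dividing phospho-signal by total recovered protein, I will calculate the retained fraction as the mutant's treated-minus-basal value over the same difference for wild type.
4. I will look for the combination that brings induction to background, returning to my reserve list if even the triple responds. That mutant must still reach lipid droplets and perform its basal function. Losing the signal implicates the set, so to learn whether each serine is detected I will restore them individually.
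5. I will confirm each site on endogenous protein using a site-specific antibody validated against its alanine mutant. A surviving motif band in S214A would be no evidence that Ser214 goes unphosphorylated.
6. I will test the kinase separately by comparing isoproterenol with insulin and adding PKA or Akt inhibitors, with known substrates of each as controls. PKA could well phosphorylate Ser214 too.

On Friday I should mention that the evidence behind this expectation is narrow and qualitative. Our own mutant panel will have to show how the signal is shared.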